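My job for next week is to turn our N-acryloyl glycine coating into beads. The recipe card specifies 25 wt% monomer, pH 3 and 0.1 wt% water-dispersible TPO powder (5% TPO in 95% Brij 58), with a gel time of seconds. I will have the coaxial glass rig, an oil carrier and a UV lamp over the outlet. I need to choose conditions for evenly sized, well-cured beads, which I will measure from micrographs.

My instinct is to copy the card and adjust the pumps, but that much powder gives beads with a size CV over 50%. I suspect the Brij interferes with pinch-off, though that mechanism is unproven. The extra initiator buys me little anyway, since it barely speeds up even a film at 25 wt% monomer.

So I need 0.001 wt%, or 10 µg per gram. I can get that by making a 0.1 wt% dispersion one hundredth of the feed's mass.

With the feed at 60 µL/h and the oil at 3000 µL/h, midway through the useful 2400–3600 range, I can expect a CV of about 5%.

I must not size the outlet from the coating's gel time. Droplets at this loading exceed 90% conversion in about 20 minutes. My total flow is 51 µL/min, so I need roughly 1 mL of illuminated tubing. If I find debris, I will give them longer before considering more initiator, and check for fused beads. I will cut the tubing and mix the 0.001 wt% feed on Monday.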